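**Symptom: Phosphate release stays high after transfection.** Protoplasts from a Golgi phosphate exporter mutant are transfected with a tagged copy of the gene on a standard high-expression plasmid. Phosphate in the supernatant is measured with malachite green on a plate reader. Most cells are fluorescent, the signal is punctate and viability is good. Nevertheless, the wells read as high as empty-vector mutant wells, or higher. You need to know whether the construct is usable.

**Possible cause.** The cells may contain too much active exporter. A minor fraction can escape to the plasma membrane and probably discharges phosphate there, producing as much loss as the mutation does. Discarding the construct on this reading could mean discarding a good one.

**Main remedy.** Repeat the rescue at native expression. Because plasmid dose varies widely among protoplasts, prepare them from at least two stable native-promoter lines whose transcript levels resemble wild type. Include wild-type and mutant wells, and express release as supernatant phosphate over supernatant plus pellet phosphate. Accept the fusion if release normalizes. If it stays high at that expression level, suspect the construct.

**Supporting checks.**

1. Transfect wild-type protoplasts with the original plasmid or empty vector. Extra release here indicates a gain of function.
2. Measure nitrate too. Unchanged release argues against rupture.
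3. Coexpress a plasma membrane marker and search for weak overlap, which bright puncta easily obscure.

**Limits.** No safe expression threshold is known, and some Golgi transporters do not show this effect, so check each protein.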